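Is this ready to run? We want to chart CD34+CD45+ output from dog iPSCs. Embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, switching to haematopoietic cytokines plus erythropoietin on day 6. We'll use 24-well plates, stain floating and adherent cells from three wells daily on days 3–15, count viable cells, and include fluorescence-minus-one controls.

Best answer: Following a triggered response out to two weeks raises the question of whether something early could escape you. Immunologists meet this when a weak T cell receptor catches up with a strong one overnight, erasing a difference visible at four hours.

Your system does have an early event. Its apparently primitive double-positive cells are clearest on days 6–7 and can vanish by day 9, even as floating cells increase, so sampling only days 9–15 can miss them.

That failure requires an unobserved stretch, however, and your daily series covers the whole rise and fall. Run it unchanged, plot viable count multiplied by double-positive fraction, and expect the best harvest around day 7.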